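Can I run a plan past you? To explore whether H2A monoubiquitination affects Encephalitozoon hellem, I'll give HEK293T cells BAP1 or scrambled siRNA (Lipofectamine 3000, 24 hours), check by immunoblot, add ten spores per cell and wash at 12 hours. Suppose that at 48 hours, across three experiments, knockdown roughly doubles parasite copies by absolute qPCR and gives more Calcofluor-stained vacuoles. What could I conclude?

BAP1 removes ubiquitin from H2A at lysine 119, so silencing it should raise that mark. The immunoblot should show both the fall in BAP1 and the rise in ubiquitinated H2A.

One possible concern is that knockdown changes the health or number of host cells, and that parasite yield simply follows. To explain this result through cell number, the knockdown wells would need roughly twice as many usable cells as the controls. BAP1 loss over three days is more likely to leave growth unchanged or slow it modestly, which would tend to reduce the yield of an obligate intracellular parasite. Both groups receive the same transfection reagent, and absolute copies compared per well cannot be inflated by a shrinking host reference. Culture health is therefore an unlikely explanation.

Leftover inoculum could also contribute DNA, since washing does not remove every spore. However, both groups receive the same dose and wash, so that background should compress the difference. The additional Calcofluor-stained vacuoles independently point to more intracellular parasites developing spore walls.

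Attribution is the more substantial limit. BAP1 has substrates and functions beyond H2A, and an siRNA can affect other transcripts. Either could produce a twofold change, which restricts the mechanistic claim without undermining the measured increase or its value as an exploratory result.

The reasonable conclusion is that BAP1 knockdown roughly doubles E. hellem burden in HEK293T cells at 48 hours, consistent with BAP1 restraining infection and with H2A monoubiquitination favouring it. The experiment does not separate greater entry from better intracellular growth. Rescue with siRNA-resistant BAP1, and loss of the effect when RING1A/B activity is reduced, would tie the result more firmly to the histone mark.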